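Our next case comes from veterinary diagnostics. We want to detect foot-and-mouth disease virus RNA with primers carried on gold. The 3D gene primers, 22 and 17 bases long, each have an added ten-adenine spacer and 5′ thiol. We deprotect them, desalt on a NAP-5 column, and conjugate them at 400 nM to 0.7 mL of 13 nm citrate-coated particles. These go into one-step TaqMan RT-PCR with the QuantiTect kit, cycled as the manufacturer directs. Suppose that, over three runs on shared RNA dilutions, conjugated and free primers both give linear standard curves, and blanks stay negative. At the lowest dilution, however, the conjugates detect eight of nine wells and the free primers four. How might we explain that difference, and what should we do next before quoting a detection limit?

The conjugates may be modestly more sensitive, but chance could explain the gap, so we need more replicates before quoting a limit. Near the endpoint, wells receive only a few RNA copies, and eight of nine versus four of nine gives a two-sided Fisher's p of about 0.13. Any real gain might reflect less mispriming. Could salt and heating have aggregated the particles? Serious aggregation should cost us signal, yet the conjugates give linear curves and more positives, so we can set that aside. We should next test twofold dilutions of quantified RNA around the endpoint, with at least twenty wells per level for each format, and estimate the 95% detection limits and their confidence intervals by probit regression.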